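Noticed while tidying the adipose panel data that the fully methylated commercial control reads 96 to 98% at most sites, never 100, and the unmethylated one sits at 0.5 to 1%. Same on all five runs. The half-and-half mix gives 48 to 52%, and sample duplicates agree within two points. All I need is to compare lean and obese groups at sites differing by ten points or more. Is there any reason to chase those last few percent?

No, those are healthy controls, and you can go ahead with the comparison.

Commercial methylated DNA is made enzymatically and is rarely completely methylated, so 96 to 98% is normal. The 0.5 to 1% floor is what you'd expect from a little incomplete conversion, sequencing error and residual methylation. Even if the whole shortfall came from your assay, it would shrink a true ten-point difference only to about 9.5. The mix shows no meaningful amplification bias, and your duplicates agree well within the effect you want to detect.

I'd leave the values uncorrected, report the control ranges in the methods, and include run in the model if lean and obese samples were spread across runs.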